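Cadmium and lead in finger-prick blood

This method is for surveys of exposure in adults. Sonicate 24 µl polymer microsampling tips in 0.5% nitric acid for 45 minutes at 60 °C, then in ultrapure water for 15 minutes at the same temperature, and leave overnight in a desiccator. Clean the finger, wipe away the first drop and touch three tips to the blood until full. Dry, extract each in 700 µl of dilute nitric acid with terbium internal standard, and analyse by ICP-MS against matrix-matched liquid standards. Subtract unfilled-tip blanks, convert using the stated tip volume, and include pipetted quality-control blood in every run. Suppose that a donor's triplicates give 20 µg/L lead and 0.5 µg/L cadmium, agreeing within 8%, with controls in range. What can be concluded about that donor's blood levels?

I first wonder what the wash does besides removing metals. Hot acid and sonication could alter the tips' wettability or pores, and neither unfilled blanks nor pipetted controls would reveal a changed uptake. A 10% shortfall in volume would make both results 10% low. However, capacity depends mainly on the polymer's pore space, which 0.5% acid at 60 °C is unlikely to remodel greatly. Damaged wettability would more probably show as slow, patchy filling, whereas these tips filled and agreed within 8%. A modest shared bias remains possible, but uptake would have to fall by nearly half to conceal a lead level of 35 µg/L, which seems unlikely.

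Next I consider what the surfaces add. Each tip holds about 0.48 ng of lead and 0.012 ng of cadmium, so contamination could matter. But the wash removes leachable metal, and blanks from the same washed batch account for residues and desiccator exposure. Cleaning the finger and discarding the first drop limit skin contamination, which would also tend to scatter successive tips.

Finally, I consider extraction, since terbium corrects instrument response but not metal left in the tip. Dilute nitric acid releases both metals well, so I expect small losses. The cadmium extract, at about 0.017 µg/L, is low but measurable by ICP-MS with clean blanks.

I would conclude that this donor has approximately 20 µg/L lead and 0.5 µg/L cadmium, both consistent with general-population exposure. The 8% describes precision, and weighing uptake and running reference blood through washed tips would establish the accuracy, probably without changing that interpretation.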